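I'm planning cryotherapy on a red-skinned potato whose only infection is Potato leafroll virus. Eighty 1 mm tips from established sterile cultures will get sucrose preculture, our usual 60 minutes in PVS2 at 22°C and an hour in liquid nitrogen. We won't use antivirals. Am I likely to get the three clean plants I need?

Contamination losses should be small, since your donors are already sterile. A more interesting question arises whenever a treatment meant to kill selectively is run under protective conditions, because the targets may be protected too. That is probably why Potato virus S persists unless PVS2 exposure is stretched until only a few percent of frozen tips regrow.

For that to happen, however, virus must occupy the small cells near the meristem that survive freezing. Leafroll virus is restricted to phloem, which does not extend into the meristem and is killed at ordinary exposures.

Go ahead with 60 minutes. You can reasonably expect a few dozen shoots, with enough clean ones to meet your need. Identify them by the normal RT-qPCR at three months and the greenhouse retest.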